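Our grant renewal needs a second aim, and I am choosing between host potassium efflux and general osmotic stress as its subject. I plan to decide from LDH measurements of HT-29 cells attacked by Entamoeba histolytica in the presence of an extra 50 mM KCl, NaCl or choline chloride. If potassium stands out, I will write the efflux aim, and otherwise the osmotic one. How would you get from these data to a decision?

Control salts can themselves block most amoebic killing at 50 mM, where NaCl can nearly match the more potent KCl. A tie therefore cannot choose your aim.

Test every salt at 12.5 and 50 mM against no addition. If a control protects, titrate them all from a few millimolar to 50 mM, including potassium sulfate at half the molarity, plotted as potassium. Compare half-inhibitory concentrations and their confidence intervals. If the potassium salts agree and the controls need clearly more, write the efflux aim, with channel silencing to test the host's role.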